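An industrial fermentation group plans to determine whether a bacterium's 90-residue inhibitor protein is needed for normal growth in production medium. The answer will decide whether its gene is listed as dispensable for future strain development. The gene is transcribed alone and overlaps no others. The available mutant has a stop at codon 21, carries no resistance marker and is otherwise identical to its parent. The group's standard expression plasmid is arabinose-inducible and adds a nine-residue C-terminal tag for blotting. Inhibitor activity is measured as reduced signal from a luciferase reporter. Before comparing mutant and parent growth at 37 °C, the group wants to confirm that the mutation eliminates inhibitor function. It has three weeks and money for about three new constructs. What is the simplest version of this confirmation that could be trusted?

A stop at codon 21 leaves only 20 of 90 residues, so we would expect a null. With no overlapping gene, shared transcript or marker, we can set aside effects on neighbors. Still, a short fragment can inhibit, and readthrough or a downstream restart could leave some activity. That matters because residual function could support normal growth and get a needed gene listed as dispensable.

The obvious test is to express both alleles from the standard plasmid, but would it tell us about our mutant? Nine extra residues could impair such a small protein, making both alleles look inactive. A blank blot would not exclude an active N-terminal fragment, since translation stops before the tag.

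We could drop the tag, but dosage would remain a problem. Overexpression might turn trivial readthrough into full inhibition, or burden the cells and dim luciferase nonspecifically. Production medium might also repress arabinose induction if it contains glucose.

Measuring the chromosomal alleles avoids those problems. Yet a mutant that is brighter than its parent shows only that activity has fallen. To say it is gone, we need to know the signal when the protein is certainly absent, which a clean deletion provides.

We should therefore make a markerless deletion and compare the same reporter in the parent, stop mutant and deletion, using independent cultures in production medium at 37 °C. That takes one deletion construct and at most one reporter construct, which should fit three weeks if allelic exchange is routine. We should read light per cell at matched density, within the reporter's linear range, and accept the test only if the parent is clearly dimmer than the deletion.

We expect, with fairly high confidence, that the stop mutant will match the deletion. If it is dimmer, the deletion becomes our strain for the growth comparison.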